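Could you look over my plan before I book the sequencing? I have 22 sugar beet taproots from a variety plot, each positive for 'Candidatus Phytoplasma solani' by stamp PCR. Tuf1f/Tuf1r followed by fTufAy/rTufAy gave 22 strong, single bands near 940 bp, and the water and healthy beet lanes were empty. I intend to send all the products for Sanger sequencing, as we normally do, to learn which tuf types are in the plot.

Go ahead and sequence the products you already have.

The usual worry with beet taproots is that the standard nested primers can give little or no product from a large share of stamp-positive roots. When that happens, the remedy is to reamplify those extracts with fusAF1/tufBR1 and then fusAF2/tufBR1. You have 22 strong bands from 22 roots, so there is nothing to rescue, and a second primer system would add no samples.

1. Purify the amplicons and have them read in both directions with fTufAy and rTufAy.
2. Inspect the traces, remove poor ends and build a consensus for each root.
3. Align these with tuf-a, tuf-b1, tuf-b2 and tuf-d reference sequences over the same region. Sequencing identifies tuf-d directly, so you can do without the TaiI digest that restriction typing would require.
4. If you have stamp genotypes, set them beside the calls, and take another look at any tuf-d paired with something other than STOL.

Report the counts by type, stating that the standard primers amplified every infected root.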